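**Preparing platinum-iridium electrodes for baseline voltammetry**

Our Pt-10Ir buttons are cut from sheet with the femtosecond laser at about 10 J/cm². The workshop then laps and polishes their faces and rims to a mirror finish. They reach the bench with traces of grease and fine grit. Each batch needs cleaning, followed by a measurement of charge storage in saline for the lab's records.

Sonicate these buttons as usual. Sonication is a concern when a laser-textured surface carries fragile pillars, from which it can break pieces as large as 5–10 µm and so reduce charge storage. A mirror-polished button has no such features.

1. Rinse with deionized water, so that loose grit cannot scratch the face during handling.
2. Sonicate each button face up in its own vial of ethanol for a few minutes. This lifts grease and polishing residue while keeping parts from striking each other.
3. Repeat in deionized water and dry with nitrogen, because leftover ethanol oxidizes on platinum and distorts the voltammogram.
4. Inspect under a microscope and measure the exposed area. Clean again if residue remains, since it blocks active surface.
5. Cycle in phosphate-buffered saline at 50 mV/s from −0.6 to 0.8 V against Ag/AgCl until successive traces overlap, because early cycles often drift.
6. Record ∫|I|dt for one settled cycle divided by geometric area, which allows buttons of different sizes to be compared.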